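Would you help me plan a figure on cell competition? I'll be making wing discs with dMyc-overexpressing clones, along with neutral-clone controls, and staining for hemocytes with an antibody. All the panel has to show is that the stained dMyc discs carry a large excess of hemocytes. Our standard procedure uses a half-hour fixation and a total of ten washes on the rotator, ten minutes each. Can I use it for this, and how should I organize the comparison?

Yes, use your standard procedure. Washing does remove hemocytes from fixed discs. A few gentle washes clear most from wildtype discs, further ones also deplete competing discs, and a brief fixation with repeated vigorous washing can leave little on either. That matters when you want to measure retention or interpret an absent difference. You are looking for the large excess on dMyc discs, which still shows after a 30-minute fixation and ten 10-minute rotator washes. Whether those cells grip harder, start out more numerous or sit in folds makes no difference to your panel.

Here is how I would do it.

1. Raise both crosses under the same conditions, induce clones at the same age, and dissect larvae at the same stage.
2. Fix the two groups in parallel for the full half hour, using one batch of fixative.
3. Stain as you normally do. Keep tube size, buffer volume and rotator speed alike, and give every tube all ten washes. There is no need to cut down to three or four.
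4. Code the slides, then collect stacks through whole discs with identical microscope settings.
5. Confirm that the discs contain the intended clones, and count hemocytes per disc before decoding.
6. Plot the individual counts with a summary for each genotype. Results differ between labs, so check on this first batch that the excess appears in your hands. Only if it is missing would you need to compare wash numbers before accepting a negative.
7. Repeat with independent crosses, and choose images close to each group's median for the figure.

In the legend, give the fixation time and wash schedule, and describe the result as hemocytes remaining on stained discs, which is exactly what you set out to show. Go ahead and set up the crosses with the protocol unchanged.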